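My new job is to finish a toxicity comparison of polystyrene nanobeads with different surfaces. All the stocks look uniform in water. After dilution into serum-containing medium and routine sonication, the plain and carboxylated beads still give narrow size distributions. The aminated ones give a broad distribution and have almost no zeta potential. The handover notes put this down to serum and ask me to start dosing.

Before accepting that explanation, I need an unsonicated sample. Sonication itself can clump aminated beads at settings the others tolerate, whereas vortexing can leave them mostly single despite the lost charge. I'll split a fresh dilution, vortex half, sonicate half, and size both at once alongside blank medium. If only the sonicated half broadens, I'll dose with freshly vortexed beads, so that avoidable clumps don't masquerade as surface toxicity. If both do, I'll investigate medium, concentration and stock. I'll recheck when exposure ends, since slower clustering remains possible.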